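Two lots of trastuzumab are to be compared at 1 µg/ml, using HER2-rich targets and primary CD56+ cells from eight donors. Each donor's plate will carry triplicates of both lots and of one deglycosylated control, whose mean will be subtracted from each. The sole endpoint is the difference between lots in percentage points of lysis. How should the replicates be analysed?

The blank is an inactivated material, and inactivation is often incomplete. Irradiated soil can harbour survivors that multiply and swell later colony counts. Similarly, deglycosylated trastuzumab, although silent with NK92 cells, gives about 40% of its parent's lysis with sensitive primary cells at this dose. Subtracting it understates each lot's killing.

To affect the answer, however, that error must reach the endpoint. Here the same number is taken from both lots, so (A − C) − (B − C) equals A − B however much the control kills.

Proceed with the ordinary paired analysis. Average the triplicates, calculate one difference per donor, and report the mean of the eight differences with a confidence interval on seven degrees of freedom.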